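Can you trust cells to remain what you made them? Delete a second gene in a heat-sensitive yeast mutant, and it may seem cured. Yet it may simply have regained its unstable protein, probably through a compensating mutation favoured during growth. Independent isolates face the same pressure, so they can mislead together.

Or infect dividing T cells with an HIV reporter. Cells expressing it are probably outgrown, while those with silent copies persist. Count late, and a drug that both reduces integration and silences the virus can look useless. In both cases, growth seems to choose whom you measure.

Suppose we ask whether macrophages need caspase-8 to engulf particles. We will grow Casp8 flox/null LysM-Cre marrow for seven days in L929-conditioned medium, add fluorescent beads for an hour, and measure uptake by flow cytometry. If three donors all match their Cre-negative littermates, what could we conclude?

A costly change here precedes a week of multiplication, which favours any cell that avoids the cost. Early myeloid progenitors need caspase-8, and with one allele already null, a single excision may kill them. Cells that escape Cre would take over, as the compensated yeast do, and the late assay would miss the casualties. We could wrongly declare caspase-8 dispensable, three times over.

Deficient macrophages can be grown without blocking necroptosis, the death pathway that caspase-8 restrains. Use flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF. Needing two excisions may postpone the loss until cells tolerate it, but that is unproven, so change both genotype and medium. Labs report mixed results, so confirm deletion in the finished macrophages by PCR and immunoblot before interpreting their uptake.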